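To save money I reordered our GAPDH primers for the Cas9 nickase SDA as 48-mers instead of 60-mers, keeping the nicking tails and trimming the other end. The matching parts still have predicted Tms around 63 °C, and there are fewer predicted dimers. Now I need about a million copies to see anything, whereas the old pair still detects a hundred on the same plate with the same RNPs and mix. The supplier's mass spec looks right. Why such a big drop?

You have most likely trimmed off the part needed to start exponential amplification. Each primer binds about 16 nt of the flap exposed by Cas9, then continues as a 3′ overhang beyond the PAM-distal end of the protospacer. Cas9 apparently stays bound and stops Klenow arriving from the other site, so first-round strands end at its border and can pair only with the other primer's overhang. That overhang needs a predicted Tm above about 50 °C on its own, partly because any gene 32 protein in the mix weakens pairing. Your 63 °C includes the flap-binding bases, which cannot help at this step.

1. Map both pairs against the protospacers and calculate the Tm of each overhang alone. If trimming took it below 50 °C, that is very probably your answer.
2. Run old/old, new/new and both mixed pairs at 100, 10,000 and a million copies to see whether one or both need replacing.
3. To confirm, compare the pairs on highly diluted amplicon without Cas9. Similar performance places the defect at initiation. If the short pair is still poor, check its concentration and look for new 3′ hairpins.

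I would go back to the 60-mers, since their predicted dimers evidently do little harm. If length still matters, test trims of three or four bases at a time, leaving the nicking tails intact and the overhangs above 50 °C, although ordering the originals at a smaller scale will probably save more than that screen would.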